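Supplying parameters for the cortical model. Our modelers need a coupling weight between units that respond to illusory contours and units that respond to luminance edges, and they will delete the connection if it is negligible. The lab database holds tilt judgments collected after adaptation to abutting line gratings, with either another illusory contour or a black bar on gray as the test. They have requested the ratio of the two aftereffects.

1. Hold back the archived ratio. Only its denominator had similar backgrounds during adaptation and testing. A background change reduces aftereffects even at constant mean luminance, so the ratio could remove a connection that exists.
2. Collect new bar judgments on the adaptor's own grating, preserving line properties, field and aperture. Eliminate the offsets and interleave the line positions. This keeps the context without the contour.
3. Repeat with lines ending raggedly short of the bar, to check whether intersections explain the shift.
4. Include gray and orthogonal dashes at the same mean luminance, counterbalancing blocks within observers. The cost of mismatch is not well established, and these conditions estimate it.
5. Fit P(clockwise) = 1/(1 + exp(−a(x − b))) against orientation x. Take adapted minus baseline b per background to cancel additive biases. Inspect a, which falls if texture makes judgments harder.
6. Send the matched estimate with its uncertainty, the mismatched estimates and a bar-to-bar reference. Transfer varies with context, so a gray-only null cannot justify deleting the connection.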